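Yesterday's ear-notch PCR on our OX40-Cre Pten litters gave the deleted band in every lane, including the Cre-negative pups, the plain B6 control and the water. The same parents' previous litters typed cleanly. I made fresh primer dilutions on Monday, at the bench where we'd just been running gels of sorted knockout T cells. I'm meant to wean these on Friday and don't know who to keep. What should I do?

This is almost certainly contamination with deleted-allele PCR product, most likely picked up in Monday's primer dilutions at the gel bench. With a band in the water, the run tells you nothing about deletion in your pups.

- Discard those dilutions, along with the water and any master mix opened there.
- Set up away from the gel area, with bleach-cleaned surfaces, filter tips and pipettes that have never handled PCR product. Ethanol won't destroy DNA.
- Order new primers today, in case the stocks were contaminated too.
- Run water-only reactions comparing old and new dilutions in otherwise fresh reagents. If only the old ones give a band, you have your source. If both do, suspect the stocks or pipettes.
- Once the blanks are clean, repeat the Cre, flox and deleted assays with fresh B6 DNA, adding the positive control last. If pups or the old B6 extract are still unexpectedly positive, take new notches.

Wean on Friday regardless, separate by sex, and keep everyone identified until you have a clean result. Cre and flox calls with clean controls will do for provisional sorting.

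On the repeat, even a strong deleted band in Cre-positive floxed pups can be normal, because OX40-Cre also recombines in the epidermis. If in doubt, test sorted B cells, which should be unrecombined. A band there, or in a Cre-negative pup, suggests germline deletion, so don't breed from those.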